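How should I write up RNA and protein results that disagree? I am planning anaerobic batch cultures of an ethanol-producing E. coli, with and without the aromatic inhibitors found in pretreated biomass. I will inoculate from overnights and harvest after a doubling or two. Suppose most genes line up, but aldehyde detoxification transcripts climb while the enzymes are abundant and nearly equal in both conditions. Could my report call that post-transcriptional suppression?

That would go too far. At your harvest, a quarter to a half of the biomass is inherited. Transcripts turn over in minutes, but most proteins have to be diluted away. In stationary phase, untreated cells express these detoxification genes more strongly than treated cells do, so the leading explanation is that the control gets its enzymes from the overnight culture.

Take another sample once biomass has risen more than fivefold, or beyond about 2.3 doublings. RNA and protein agree better overall by then, though some genes still differ. Note the growth phase, since it may have changed. Also save both inocula and measure one or two of the enzymes in them with a targeted assay.

You could safely write, "Detoxification transcripts were induced without a detectable protein difference, likely reflecting protein carried over in the control inoculum." Writing "carryover masked the response" would overstate it, as your overnights might never build up those enzymes. Use the first wording, give the number of doublings, and leave suppression out of your account of the early sample.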